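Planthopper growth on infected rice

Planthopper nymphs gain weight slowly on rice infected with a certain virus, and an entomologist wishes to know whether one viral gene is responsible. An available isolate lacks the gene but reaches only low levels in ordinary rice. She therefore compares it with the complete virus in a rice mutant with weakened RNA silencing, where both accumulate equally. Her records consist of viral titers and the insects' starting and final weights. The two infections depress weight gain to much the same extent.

It is tempting to dismiss the gene. However, poor growth can arise from deterrence or from toxicity, and a host mutation can exchange one for the other while leaving weights alike. The mechanism operating in ordinary rice with complete virus must therefore serve as the standard.

Set up both infections and a mock treatment in each rice genotype, confirming titers. Measure phloem ingestion by electrical penetration graph. Separately, weigh nymphs, move them to healthy ordinary rice, and measure growth again as (ln final weight − ln initial weight)/days. Compare each group with mock insects from its own genotype, transferred likewise.

Deterred insects ingest less and recover. Insects that ingest at least as much as controls and fail to recover are probably poisoned. Other patterns permit no verdict.

Should the deletion isolate in mutant rice match the standard, the gene is not required to trigger the normal effect, although it may support accumulation. A different mechanism confined to complete virus in the mutant reveals a latent activity of the gene. This reasoning rests on limited aphid evidence, so each mechanism must be established directly in planthoppers.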